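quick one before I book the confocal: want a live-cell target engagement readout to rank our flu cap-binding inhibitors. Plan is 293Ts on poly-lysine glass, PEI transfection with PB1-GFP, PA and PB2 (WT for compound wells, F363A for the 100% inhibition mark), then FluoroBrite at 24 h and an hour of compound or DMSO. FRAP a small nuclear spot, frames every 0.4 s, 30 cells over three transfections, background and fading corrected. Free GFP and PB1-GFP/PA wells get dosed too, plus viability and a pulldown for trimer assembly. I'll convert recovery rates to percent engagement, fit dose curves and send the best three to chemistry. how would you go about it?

Picture what one PB1-GFP molecule is doing when we bleach the spot. It has joined PA and PB2 in the nucleus, and its recovery rate reflects its size and whatever slow structures it touches. For that rate to report engagement, holding a cap must account for a good share of the slowing.

But we have supplied no viral RNA or NP. Promoter RNA helps put the polymerase into its cap-snatching conformation, and without it the trimer binds capped RNA poorly. It can still move slowly through protein contacts with Pol II machinery and other nuclear partners, which need not involve the cap pocket. A compound could therefore fill that pocket completely while the trimer moves just as before.

F363A has the same difficulty. It weakens cap binding, but if caps aren't the tether, mutant and wild type will recover alike. Our percent engagement would then divide by a difference close to zero. Even a real gap could reflect altered protein contacts that a drug would not reproduce.

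The other worries look smaller. Frames every 0.4 seconds will miss much of free GFP's recovery, but may suit a slowly moving trimer. An hour is reasonable for permeable compounds, and the pulldown addresses failed assembly. Your dosed controls catch general mobility changes and toxicity, yet all could look clean without showing that recovery depends on cap binding. Adding viral RNA and NP would introduce replication and large RNPs, further complicating mobility.

I would hold the booking, because I am fairly sure this FRAP readout risks flat or misleading rankings. My one change is to rank by an intact-cell thermal shift dose response on the tagged PB2 cap-binding domain, using pimodivir to establish the window. That signal depends much more directly on a compound occupying the pocket.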